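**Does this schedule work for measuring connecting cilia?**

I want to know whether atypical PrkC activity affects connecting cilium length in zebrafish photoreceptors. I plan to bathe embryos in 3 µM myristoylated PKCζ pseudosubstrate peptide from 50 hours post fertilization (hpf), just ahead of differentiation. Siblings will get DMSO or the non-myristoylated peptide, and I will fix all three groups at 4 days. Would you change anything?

**Best answer**

Your schedule is fine. Starting so close to differentiation is a concern with caged pard3 or prkci morpholinos. Informal experience is that uncaging those at around 42 hpf or later produces little or no phenotype, so they are best activated at about 30 hpf.

You are using a peptide that inhibits the kinase directly, and that works from 50 hpf. At 3 µM, expect the apical share of photoreceptor length to be about 40% smaller at 4 days. Don't move the treatment earlier as a precaution, because dosing at 24 or 36 hpf kills embryos within hours.

Your two controls are also the right ones. Measure apical domains in the sections you use for cilia. If the larvae stay healthy and their apical domains are smaller than in both control groups, the inhibitor is working, and you can interpret the cilium comparison in the ordinary way. Add the peptide at 50 hpf and fix at 4 days as planned.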